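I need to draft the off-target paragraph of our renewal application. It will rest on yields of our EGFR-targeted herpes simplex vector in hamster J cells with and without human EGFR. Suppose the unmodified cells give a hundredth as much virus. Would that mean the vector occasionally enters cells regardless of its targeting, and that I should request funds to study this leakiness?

I can't infer leakiness from that number. Cetuximab cuts this virus's low yield in parental J cells to background, and the entry route is probably the hamster's own EGFR. I could end up budgeting to explain an infection that is actually specific.

I need both lines tested untreated, with cetuximab, and with equal isotype antibody. Whatever parental yield disappears with cetuximab alone goes into the application as specific. If the isotype lowers it too, I'll suspect a nonspecific antibody effect. I'll run those six conditions before writing the request.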